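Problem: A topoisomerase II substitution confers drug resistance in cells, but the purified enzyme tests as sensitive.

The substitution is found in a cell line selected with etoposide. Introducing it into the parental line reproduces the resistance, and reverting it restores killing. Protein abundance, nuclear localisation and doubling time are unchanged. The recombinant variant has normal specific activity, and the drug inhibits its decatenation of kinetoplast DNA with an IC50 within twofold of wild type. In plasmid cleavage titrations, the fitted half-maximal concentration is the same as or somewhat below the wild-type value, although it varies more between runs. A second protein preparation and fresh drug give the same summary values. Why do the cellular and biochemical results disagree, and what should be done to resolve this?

Most likely the variant forms fewer drug-stabilised cleavage complexes, and the summary values hide this. Etoposide kills by trapping the enzyme on DNA, so decatenation inhibition is a poor guide to resistance. The half-maximal concentration also says nothing about how much cleavage occurs. A low plateau could leave the midpoint unchanged while making its fit noisier, as seen here.

First, reanalyse the existing gels without normalising each curve to its own maximum. Plot linear DNA as a fraction of total DNA, subtract the no-drug background, and compare plateaus. Confirm side by side with equal amounts of active enzyme, with ATP present, stopping with SDS before proteinase K. Quantify nicked DNA too, since the variant might favour single-strand breaks.

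If the plateaus match, the complexes may be shorter-lived, so compare resealing time courses after adding salt or diluting the drug. Also compare cleavage with and without ATP, because some resistant variants differ mainly in their response to nucleotide.

Then measure trapped complexes in the isogenic cells by ICE or RADAR assay. Fewer complexes in cells despite normal biochemistry would implicate chromatin, modification or partner proteins, and would justify testing enzyme isolated from those cells. Equal numbers would point to how the complexes are processed into lethal breaks.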